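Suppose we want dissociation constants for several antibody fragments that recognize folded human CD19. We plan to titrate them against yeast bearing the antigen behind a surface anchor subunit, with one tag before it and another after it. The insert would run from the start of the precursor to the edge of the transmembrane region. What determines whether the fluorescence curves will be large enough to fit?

Let N be the number of intact fusions per cell and f the fraction presenting the folded epitope. With fragment at free concentration L, background-subtracted binding is proportional to N × f × L/(Kd + L). The tags approximately track N. Fitting Kd therefore requires N × f to stand well above noise, and adding more fragment cannot raise that ceiling.

The proposed insert retains the native signal peptide and hydrophobic membrane-proximal stretch. Keeping these strongly reduces both tags and brings conformational binding close to zero. They presumably lower f as well as N. A flat curve would thus say little about affinity or about the wild-type fold alone.

To isolate their contribution, hold the core constant and include or omit each segment. Measure tags and conformational binding for all four constructs in three independent inductions. Omitting both, leaving P20 to P278, works best.

CD19's own limited stability and folding still keep binding weak. Mutagenizing the trimmed gene and sorting for binding relative to display raises the signal roughly tenfold or more. Titrate on such a variant, and report the constants as belonging to it.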